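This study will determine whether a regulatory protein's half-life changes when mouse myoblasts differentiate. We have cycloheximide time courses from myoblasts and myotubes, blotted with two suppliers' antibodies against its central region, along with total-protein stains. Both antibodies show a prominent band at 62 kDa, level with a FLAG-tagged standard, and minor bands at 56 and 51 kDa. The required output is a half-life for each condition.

The natural first move is to fit a decay curve to the 62 kDa band. That could yield a precise half-life for the wrong protein. Antibodies to one region can have a common cross-reaction, and a tag's unexpectedly large mobility shift can place the standard beside it, above a weaker true band. We will therefore settle identity before fitting.

We will knock down the target, confirm this by RT-qPCR, and compare matched loads of depleted and control lysate from both cell states. Both antibodies and a third against a non-overlapping terminus will be used. Empty-vector, tagged and untagged transfections will run alongside.

Each of the three bands will be evaluated on its own. To qualify, it must decrease with all antibodies and migrate consistently with the untagged product, regardless of brightness.

We will then normalize that band's unsaturated signal to total protein, fit ln(signal) against time and calculate half-life as ln(2)/k, where k is the negative of the slope. If no band qualifies, we will report decay by apparent size without attributing it.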